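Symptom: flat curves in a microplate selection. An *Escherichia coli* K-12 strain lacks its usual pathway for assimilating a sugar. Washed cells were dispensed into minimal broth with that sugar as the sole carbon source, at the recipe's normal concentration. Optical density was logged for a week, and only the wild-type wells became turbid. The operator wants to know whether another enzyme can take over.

Reporting "no bypass exists" would overlook mutants that are present but starved. The recipe suits the efficient native pathway, and a substitute enzyme may need several times more sugar.

Before adding wells or cells, repeat the selection across a sugar series, from the normal concentration to the highest the wild type tolerates. Subculture any turbid wells at the concentration where they grew. If all remain clear, report the range tested. More sugar is unlikely to help if another step is limiting or no enzyme can perform the reaction.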